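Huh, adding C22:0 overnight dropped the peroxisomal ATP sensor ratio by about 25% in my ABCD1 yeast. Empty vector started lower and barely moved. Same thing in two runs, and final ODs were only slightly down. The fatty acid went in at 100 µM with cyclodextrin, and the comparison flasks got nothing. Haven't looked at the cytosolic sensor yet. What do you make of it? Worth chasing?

Yes, it's worth one properly controlled experiment. My best guess is competition: ABCD1 appears to carry ATP as well as acyl-CoA, so C22:0-CoA, a preferred substrate, would reduce ATP entry. Imported C22:0 could also consume peroxisomal ATP during reactivation. But cyclodextrin is uncontrolled, and the vector strain may simply sit at the sensor's floor.

1. Compare against matched cyclodextrin alone in three independent cultures, since it can extract sterols.
2. Read the cytosolic sensor and a nonbinding peroxisomal version to catch general ATP loss and pH effects.
3. Find the floor with 2-deoxyglucose plus antimycin A.
4. Sample at 15 minutes, one hour and four hours, since an early drop argues against adaptation.

If the drop is specific to C22:0 and peroxisomes, test ATPase-dead ABCD1 and a FAA2 deletion. Losing it without Faa2 favours consumption, while persistence suggests competition with ATP transport or another synthetase. Proving direct competition would take purified transporter.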